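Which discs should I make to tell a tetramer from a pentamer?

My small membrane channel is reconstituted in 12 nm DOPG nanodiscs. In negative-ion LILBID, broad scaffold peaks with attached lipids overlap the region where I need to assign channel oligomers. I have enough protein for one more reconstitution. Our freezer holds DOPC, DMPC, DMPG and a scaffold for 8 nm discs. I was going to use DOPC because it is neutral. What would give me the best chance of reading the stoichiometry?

Scaffolds released in LILBID keep about as much dioleoyl PC as dioleoyl PG, so switching to DOPC will probably leave your overlap unchanged. An anionic headgroup adds no apparent grip. PC also stays high with short saturated chains, which makes DMPC little help.

Try DMPG. Expect it to nearly halve the lipid broadening of the scaffold peak. The smaller disc can remove a few more lipids, but use it only if a pentamer would fit with lipid around it.

Before spending your protein, make empty DMPG discs and verify their homogeneity by gel filtration. Run them beside empty DOPG discs in 50 mM ammonium acetate near pH 7, at one laser energy that releases monomers. For each, subtract the bare scaffold's full width at half maximum from the monomer's, on a mass axis, and divide by the lipid mass. Look for a drop well beyond two lipids.

This guidance comes from empty discs, and your channel may have its own lipid sites. Confirm its activity in DMPG before assigning oligomers, since changing lipids can change the stoichiometry itself.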